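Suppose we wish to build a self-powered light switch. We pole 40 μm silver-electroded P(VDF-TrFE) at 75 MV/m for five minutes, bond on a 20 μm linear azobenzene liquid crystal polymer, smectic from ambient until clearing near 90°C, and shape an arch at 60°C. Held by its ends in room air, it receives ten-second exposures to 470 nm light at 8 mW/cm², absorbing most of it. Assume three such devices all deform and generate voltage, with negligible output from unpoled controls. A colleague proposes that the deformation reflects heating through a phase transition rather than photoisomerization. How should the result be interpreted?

I'll start with where the energy goes. Ten seconds at 8 mW/cm² delivers 80 mJ/cm². A little is reflected or transmitted, and the rest excites azobenzene, driving isomerization and ending mostly as heat. The 60 μm laminate has a heat capacity of roughly 13 mJ/cm² per degree, so it would warm by about 6°C with no losses, and perhaps 3°C in room air.

Could that heat stay concentrated in the absorbing layer? It crosses a film this thin in a few hundredths of a second, so no hot skin can persist. Clearing requires a rise of nearly 70°C, over ten times my loss-free estimate, and the polymer has no intervening transition. Even the 60°C shaping temperature is far out of reach.

Next I follow the energy into strain and charge. A few degrees can still cause some bending by unequal expansion, but a rough mismatch strain of a few hundredths of a percent is below the tenths of a percent or more that azobenzene polymers can develop photochemically. Warming could matter more to the voltage, because poled P(VDF-TrFE) is also pyroelectric. The unpoled controls show that the signal requires polarization, but they remove the piezoelectric and pyroelectric responses together.

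I would reject the phase-transition explanation, since the light cannot supply enough heat. The deformation is most reasonably attributed to photoisomerization, with the poled layer converting strain into voltage. Assigning the entire voltage to strain would need a comparison with matched gentle warming, but that does not affect the conclusion that the film stays smectic.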